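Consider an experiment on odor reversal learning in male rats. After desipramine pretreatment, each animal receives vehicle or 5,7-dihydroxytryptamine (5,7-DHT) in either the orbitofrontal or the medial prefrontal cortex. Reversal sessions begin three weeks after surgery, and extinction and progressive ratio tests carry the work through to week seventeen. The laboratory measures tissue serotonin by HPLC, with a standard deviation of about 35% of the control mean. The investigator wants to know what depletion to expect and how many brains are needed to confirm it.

Most people would first plan to assay the behavioral animals at week seventeen, perhaps adding a few in case the deficit has shrunk. In orbitofrontal cortex, however, the whole deficit may be gone. Local infusion largely spares the raphe cell bodies, and serotonin returns, probably as axons regrow. Expect roughly a fifth of sham levels at three weeks, but approximately sham levels beyond three months. Medial prefrontal serotonin falls to about a tenth and recovers only partly. Terminal verification suits intraventricular infusion, which also damages cell bodies, but a local lesion needs the following design.

1. Write each behavioral stage in weeks since surgery. Keep decisive tests early, since a late null result could reflect recovery.
2. Add a separate cohort with identical infusions and its own shams, and collect it as reversal testing begins. This step matters most. Add a later collection if any conclusion requires sustained depletion.
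3. Power the assay on this cohort. For 80% power at a two-sided alpha of 0.05, each group needs about 16 × (SD/difference)² + 1 rats. An SD of 35 points and an 80-point deficit give five after rounding up, plus spares for attrition. Chasing a 10-point late residual would take nearly 200 per group.
4. Measure noradrenaline, dopamine and neighboring cortex for selectivity, comparing raw concentrations with shams. Do not use adjacent tissue as an internal control, because medial prefrontal serotonin can rise after orbitofrontal lesions.
5. Report the terminal assay as a description of recovery. Normal values justify neither excluding rats nor declaring failure.

The extra cohort validates the procedure, although it cannot confirm each behavioral rat's lesion. These planning values rest on limited evidence from males of one strain, with early and late conditions imperfectly matched. A modest deficit may persist, and the intervening curve is unknown, so pilot the timing for other doses, regions or species.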